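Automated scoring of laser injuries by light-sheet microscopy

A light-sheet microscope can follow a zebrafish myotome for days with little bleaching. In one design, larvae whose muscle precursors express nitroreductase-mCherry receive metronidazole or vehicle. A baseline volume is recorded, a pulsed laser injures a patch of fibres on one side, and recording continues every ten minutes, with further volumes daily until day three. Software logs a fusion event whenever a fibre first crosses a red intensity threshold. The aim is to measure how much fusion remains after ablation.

The laser damages fibres in tissue where mCherry-filled cells have just been killed. In that setting, existing fibres can turn red within hours, probably by taking up released protein, and the software will log fusions that never happened. Subtracting the vehicle group or the uninjured side does not help, as each lacks one of the two necessary conditions.

Score whole intensity histories, acquired at fixed settings. Remove fibres already red at baseline. Next, remove those that brighten within hours, solely at lesions in ablated larvae, and later dim. Retain fibres that acquire persistent signal from roughly one to two days, adjusting that interval to the vehicle larvae. For ambiguous events, replay the recording and look for a mononucleate cell merging with the fibre as its label spreads. Keep fast-moving phagocytes full of debris out of precursor counts, and report rejected fibres and cells.

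Uptake has not been shown directly, and the size of the error is unknown. Comparing raw and filtered event totals will show how much it matters in your recordings.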